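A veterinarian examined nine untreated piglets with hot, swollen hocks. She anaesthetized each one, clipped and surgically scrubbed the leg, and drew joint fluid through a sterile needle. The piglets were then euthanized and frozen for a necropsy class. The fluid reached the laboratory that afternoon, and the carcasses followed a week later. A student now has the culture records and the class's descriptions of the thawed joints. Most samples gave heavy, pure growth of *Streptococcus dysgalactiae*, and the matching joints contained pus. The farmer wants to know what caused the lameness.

**Question 1. When does frozen storage make joint cultures hard to trust, and does that apply here?**

The trouble arises when a joint is swabbed through the skin of a thawed carcass. Freezing may help skin bacteria move inward, thawing gives them time to multiply, and a brief flame can miss those in hair and folds. Such work calls for 70% alcohol before flaming, with normal-looking joints sampled first as controls.

Here the fluid was drawn from living animals through surgically prepared skin. It had already left the joints when the carcasses entered the freezer, so neither freezing nor thawing could have affected it.

**Question 2. How should the student work through the records?**

She should read them as ordinary clinical cultures.

1. She matches each sample to its piglet and joint, and confirms the collection and plating dates.
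2. She notes the organism, the amount of growth, and whether the growth was pure.
3. She sets each result beside the clinical signs and the lesions in that joint.
4. She gives most weight to moderate or profuse pure growth of a known pathogen from a diseased joint.
5. She treats scanty or mixed growth cautiously, as she would for any aspirate, and remembers that a negative culture does not exclude infection.

There is no reason to swab the thawed carcasses for confirmation. Those swabs would be more exposed to contamination than the samples she already has.

**Question 3. What should she tell the farmer?**

She should report *S. dysgalactiae* arthritis in the piglets that had both heavy pure growth and pus. The organism is a recognized joint pathogen, the fluid was collected aseptically, and the lesions agree with the cultures. She should list any remaining piglets separately as unresolved, and pass the findings to the veterinarian so that treatment and prevention can be planned.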